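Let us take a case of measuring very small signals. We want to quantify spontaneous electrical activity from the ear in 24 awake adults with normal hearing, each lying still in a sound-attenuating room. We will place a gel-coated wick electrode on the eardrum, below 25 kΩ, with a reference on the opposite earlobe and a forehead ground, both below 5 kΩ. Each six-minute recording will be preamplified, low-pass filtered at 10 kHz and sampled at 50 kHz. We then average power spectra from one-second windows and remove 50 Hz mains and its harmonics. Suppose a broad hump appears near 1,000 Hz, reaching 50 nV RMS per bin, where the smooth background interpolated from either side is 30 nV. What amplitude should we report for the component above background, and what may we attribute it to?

Let's put the two numbers on the board and ask how they combine. Independent random signals add in power, so we subtract squared amplitudes. We have 50 squared minus 30 squared, or 1,600 nV², whose square root is 40 nV. Subtracting the amplitudes directly would give 20 nV and understate the component by half. One-second windows give 1 Hz bin spacing, with the exact noise bandwidth depending on the taper.

Now we ask whether the heart or other body-wide pickup could make the hump. The cardiac signal is large, but nearly all its power lies below about 100 to 150 Hz. Muscle activity extends higher, but its spectrum is falling by 1,000 Hz. To explain our result, either would need a separate local maximum carrying nearly twice the background power, and neither normally has one. Mains gives narrow lines, which we have removed.

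We should also size up the electrodes. A resistance of 25 to 30 kΩ generates roughly 20 nV per root hertz of thermal noise, which could be a substantial part of our floor. However, that noise is smooth across this region and is already included in the interpolation. Our filter corner is a decade higher, so it should not shape a hump here either.

What does fit? Auditory nerve fibres fire in silence, and their spike waveforms last about a millisecond, so their summed activity has broad power near 1,000 Hz. Our active electrode is close to that source, although this montage cannot exclude contributions from neighbouring nerves.

We should report about 40 nV RMS per bin above background at the peak, stating the bandwidth, and sum the excess power across bins if we want the whole hump. We may attribute it to probable spontaneous neural activity near the ear, most likely from the auditory nerve, without claiming that this recording alone proves the exact source.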